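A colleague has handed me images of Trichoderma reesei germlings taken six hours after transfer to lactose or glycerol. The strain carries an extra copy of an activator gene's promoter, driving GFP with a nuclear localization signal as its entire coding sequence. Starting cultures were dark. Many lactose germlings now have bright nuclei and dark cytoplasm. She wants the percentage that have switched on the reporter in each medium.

Bright nuclei in this fungus make me pause over what is glowing. When GFP is fused to a transcription factor, the factor can be degraded while the tag survives, apparently still inside the nucleus. A claim about the factor's amount would then need a blot separating fusion from free GFP.

Here, though, the coding sequence is just nuclear-targeted GFP. There is no attached activator to lose, and she is asking about the reporter itself. Its durability even helps, because a germling that switched on earlier should still be countable. A blot would add nothing to this count.

I will score the images as usual. I will subtract background, set a threshold from the dark starting cultures, and apply it unchanged to both media. For each culture, I will calculate 100 times the number of germlings with positive nuclei divided by the number scored, then summarize across independent cultures. Very recent activation may be missed because GFP takes about half an hour to mature. I will label the result "reporter-positive germlings at six hours."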